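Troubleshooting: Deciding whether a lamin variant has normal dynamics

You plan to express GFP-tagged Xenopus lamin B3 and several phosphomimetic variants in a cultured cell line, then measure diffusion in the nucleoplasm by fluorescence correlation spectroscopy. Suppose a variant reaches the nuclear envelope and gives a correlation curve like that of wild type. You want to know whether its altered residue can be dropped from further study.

Test wild type and every variant with the CaaX farnesylation motif both intact and disabled before dropping any residue. A nucleoplasmic correlation curve describes mobile molecules at that spot, and can look normal even when much of the protein is elsewhere.

The reason for suspecting the motif comes from a GFP-tagged fly B-type lamin in human cells. A phosphomimetic next to its nuclear localization signal is mainly nuclear with CaaX intact, but predominantly cytoplasmic without it, while wild type still enters the nucleus. Nobody should assume that vertebrate lamins do the same, but B3 has the motif, and these steps will test it.

1. Express all constructs in a single cell line, so that host differences cannot explain a change. Give each background its own wild-type reference, because disabling CaaX itself weakens rim targeting.

2. Image whole cells before choosing measurement spots. Score rim signal and distribution in about 200 cells per construct at 24 and 48 h. A cell is nuclear or cytoplasmic when at least 75% of its signal is in that compartment, and mixed otherwise. Loss of high expressers can distort the later score.

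3. Record nucleoplasmic and cytoplasmic curves separately, and compare only the same compartment. Correlation spectroscopy handles immobile protein poorly, so use photobleaching recovery for the rim if needed. Faster movement in the cytoplasm does not by itself demonstrate weaker assembly.

4. Compare each variant with its reference at similar expression, including the dim cells used for spectroscopy. If the gap is present only without CaaX, or is much greater there, report CaaX-dependent masking and keep both backgrounds. This will not tell you whether import or retention is responsible. If there is no such change, proceed with intact B3.

Drop a residue as having no detected effect only when its distribution and dynamics match wild type in both backgrounds.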